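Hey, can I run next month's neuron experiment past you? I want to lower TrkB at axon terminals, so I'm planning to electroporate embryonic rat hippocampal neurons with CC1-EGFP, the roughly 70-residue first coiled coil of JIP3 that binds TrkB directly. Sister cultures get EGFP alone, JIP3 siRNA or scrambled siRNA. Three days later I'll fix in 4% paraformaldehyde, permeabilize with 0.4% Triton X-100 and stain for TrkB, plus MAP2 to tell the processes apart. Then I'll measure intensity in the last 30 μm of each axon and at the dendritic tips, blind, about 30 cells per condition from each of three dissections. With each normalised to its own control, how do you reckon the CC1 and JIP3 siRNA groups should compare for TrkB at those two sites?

If I imagine this giving a misleading answer with clean controls, my first suspect is that CC1 disturbs JIP3 transport generally, so that TrkB falls along with other cargoes. EGFP and scrambled siRNA wouldn't reveal that. But the fragment would need to tie up motors or disable endogenous JIP3, and it lacks the leucine zipper that binds kinesin light chain, as well as the JNK-binding region. Competition for TrkB seems much likelier. Even some spillover would leave the predicted direction of the TrkB change intact, although I'd stain for a second cargo before attributing downstream effects specifically to TrkB.

My other suspect is timing, since existing JIP3 must decay and TrkB already at the tips could mask a transport block. That would require most terminal TrkB to have arrived before the treatments took hold. These neurons are building their axons after electroporation, and the fragment should appear within a day, so I'd expect timing to soften the effect at most, particularly for the siRNA.

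That leaves the mechanism. JIP3 links TrkB to kinesin-1 for anterograde axonal transport, while dendritic delivery doesn't appear to need it. Removing the adaptor and competing for its cargo interrupt the same link, and other adaptors should preserve some axonal delivery.

So I expect both CC1 and JIP3 siRNA to lower TrkB in the last 30 μm of the axon, by broadly similar, partial amounts, as a rough guess to 50–70% of their own controls. Dendritic tips should stay near 100% in both. Any modest gap between the treatments would probably reflect expression and knockdown efficiency.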